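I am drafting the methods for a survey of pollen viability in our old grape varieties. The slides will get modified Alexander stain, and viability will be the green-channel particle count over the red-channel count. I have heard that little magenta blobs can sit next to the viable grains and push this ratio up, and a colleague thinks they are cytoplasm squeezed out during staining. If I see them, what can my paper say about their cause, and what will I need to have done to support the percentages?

Most people would first write that the grains leak cytoplasm, then try gentler staining to stop it. That sentence would claim more than I know. Expelled cytoplasm is one possible explanation, but the blobs could be stain precipitate or debris, and lying beside a grain does not prove that they came out of it.

I can be firm about their effect. These fuchsin-stained objects register in green and not in red, so each one counted adds to the viable tally without adding to the total. A single low minimum area, chosen to keep aborted grains, risks letting them in. The size filter is the same whatever they are made of, so my effort belongs there.

First I will measure aborted grains, viable grains and blobs across the varieties. I will put the red minimum low enough to retain aborted grains, and the green minimum just under the smallest viable grain. Working grapevine ranges are 60–800 pixels² for red and 100–800 pixels² for green, with circularity 0.40–1.00, but I need areas for my own microscope. Viable grains can reach that green limit, so I cannot round upward casually.

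Next I will run a few images of each variety, including the most blob-rich, with equal minima and then with green raised. I will look at what drops out and compare both runs with hand counts, variety by variety. If only blobs, debris or aborted grains go and agreement improves, the higher value stays. If viable grains go, I lower it. If the runs are identical and match my counts, one cutoff will do. Samples whose blobs pass every cutoff that spares viable grains get counted by hand.

If I see the blobs, I will describe them as “small fuchsin-stained objects of undetermined origin, detected in the green channel only,” and report both minima alongside the hand-count comparison for each variety.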